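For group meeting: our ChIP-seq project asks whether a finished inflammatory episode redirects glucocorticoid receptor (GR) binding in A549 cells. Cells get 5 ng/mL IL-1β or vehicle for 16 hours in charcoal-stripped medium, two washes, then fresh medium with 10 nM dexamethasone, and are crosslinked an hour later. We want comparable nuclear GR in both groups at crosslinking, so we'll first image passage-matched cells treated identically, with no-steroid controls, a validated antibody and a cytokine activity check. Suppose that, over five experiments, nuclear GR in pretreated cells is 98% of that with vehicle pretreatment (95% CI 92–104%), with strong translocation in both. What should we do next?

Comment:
Our worry was that IL-1β might reduce the amount of GR reaching the nucleus, so that a general loss of binding would masquerade as redirection. Inflammatory kinases can do that, and 10 nM dexamethasone is a reasonable dose at which to see it. But we would have measured the outcome at the dose and time of crosslinking, and the interval allows at most about an 8% deficit. A difference that small is unlikely to rearrange which sites are occupied.

Could the agreement be empty? Dead cytokine would make the groups identical, but the activity check covers that. A signal dominated by background staining would also hide differences, yet we have a validated antibody and strong translocation relative to the no-steroid controls. Five experiments with passage-matched, identically treated cells make it hard to argue that the ChIP dishes will behave differently.

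Equal nuclear GR also needn't mean equally competent GR. Pretreatment could alter its phosphorylation, its partners or the chromatin open to it. Those are ways that inflammation could redirect binding, however, so they belong to the effect we want to measure. Fractionating cells or adjusting the steroid dose would do nothing to improve the comparison.

That leaves how finished the episode is after two washes and an hour. The washes remove nearly all free cytokine, and the initial signalling peak is long past by 16 hours, although some NF-κB activity and induced proteins may linger. Our design therefore describes cells one hour after IL-1β withdrawal. That is a legitimate first comparison, and we should report it in those terms, since lasting memory would be a further claim. It doesn't undermine the match in nuclear receptor.

We can be quite confident that the imaging has answered the question we set it. We should go ahead with the ChIP-seq using the same pretreatment, washes, dexamethasone dose and one-hour crosslinking time, with no further pilot work.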